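**Handout: Reading ratios**

A small chemical spacer in a guide RNA can make gene editing in zebrafish look much better. Exact insertions become a larger share of the edited sequences, yet there are not detectably more of them. The spacer mainly removes faulty products, shrinking the total by which the good ones are divided.

Immunologists meet something similar when mutant and normal B cells compete in one mouse. A vigorous mutant can slow the division of its normal neighbours. Judged against those neighbours, it seems to have gained far more than it really has.

In both cases the intervention alters the yardstick, and the change is credited to the thing being measured.

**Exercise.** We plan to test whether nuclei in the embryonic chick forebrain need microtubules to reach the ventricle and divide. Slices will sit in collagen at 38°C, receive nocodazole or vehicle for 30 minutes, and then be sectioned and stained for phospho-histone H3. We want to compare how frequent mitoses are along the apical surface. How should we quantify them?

**Solution.** The natural choice, mitoses per unit length, uses a yardstick that the drug can reach. The count corresponds to the exact insertions or mutant cells, and surface length to the edited total or normal neighbours. Those references fell and flattered the result. This one may grow, mimicking a migration defect.

In mouse cortex, brief nocodazole treatment can thin the wall and lengthen its apical surface 1.2–1.3-fold, which alone lowers density by about 20%. Findings vary between labs, and in chick this is only a suspicion to test.

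Photograph each slice before and after treatment, tracing the curved surface between identical landmarks. Divide the treated after/before ratio by the vehicle ratio to obtain s. Multiply treated density by your own s, report both densities with the factor, and interpret only the difference that survives.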